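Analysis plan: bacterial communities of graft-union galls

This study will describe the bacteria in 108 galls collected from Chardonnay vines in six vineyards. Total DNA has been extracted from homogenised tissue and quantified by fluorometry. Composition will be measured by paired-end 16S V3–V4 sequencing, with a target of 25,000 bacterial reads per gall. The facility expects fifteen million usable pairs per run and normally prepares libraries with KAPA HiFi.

Rationale. Standard 341F/785R would spend most reads on vine chloroplast. We will use one 3′-terminal mismatch in the reverse primer, which can almost eliminate those reads without blockers. Because KAPA HiFi is expected to trim an unprotected mismatch and resume copying chloroplast, the primer will be protected from the first order. Findings differ among laboratories, including an unexplained exception in galls, so a pilot will verify our reagents.

Design. Primers will be aligned to both grapevine organelle small-subunit genes. The reverse primer will terminate at a position conserved among bacteria and different in chloroplast, with a phosphorothioate bond between its two terminal bases. If that modification is unavailable, we will use non-proofreading Taq. Mitochondria lacking the mismatch will still amplify.

Coverage. Database matching will require identity across the last five bases. We anticipate losing almost all Cyanobacteria and part of the Chloroflexi, Planctomycetes and Synergistetes, and will not interpret their absence.

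Amplification. Libraries will be made in a single PCR with adapter-bearing primers and then gel-purified. The starting programme, to be adjusted from NEBNext to our enzyme, is 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for 60 seconds.

Pilot. One extract per vineyard will be sequenced with both the standard and the protected primer. Chloroplast, mitochondrial and bacterial counts will be reported separately, with organelle identities confirmed against grapevine references. Production requires near-complete loss of chloroplast. Failure will trigger a review of the terminal base, its protection and the polymerase.

Allocation. Only after the pilot passes will we provisionally assume 30–90% bacterial reads, with a mainly mitochondrial balance. That range has little evidence behind it, and sparsely colonised galls may fall below it. Run capacity is N = R × f / (D × s), for usable pairs R, bacterial fraction f, depth D and pooling margin s. Thus 15,000,000 × 0.3 / (25,000 × 1.5) permits 120 libraries. Final allocation will use the lowest pilot fraction, and a mitochondrial blocker will be considered if depth is inadequate.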